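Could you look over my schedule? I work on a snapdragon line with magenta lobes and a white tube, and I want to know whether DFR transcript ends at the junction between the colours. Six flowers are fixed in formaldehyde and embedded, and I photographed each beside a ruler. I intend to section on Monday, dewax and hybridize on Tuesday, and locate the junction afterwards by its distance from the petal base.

Add a photography session before Tuesday's dewaxing. Your sections may well still be magenta, because snapdragon pigment can withstand fixation and embedding and then be lost in the in situ procedure. Ruler distances transfer badly to tissue that has curled and shrunk.

1. Cut across the junction, dry the slides and view them unstained in wax. Look for coloured lobe epidermis and a clear tube.
2. Take an overview and junction close-ups of every section, with constant exposure and white balance. Log their positions and review the images while you can still repeat them.
3. Hybridize, including a sense probe, and reimage those fields.
4. Superimpose each pair using veins, reserving some landmarks to measure alignment error.
5. Mark the two limits independently in all six flowers and count the cells between them. Gaps below your error are unresolved, and larger ones could mean that pigment has outlasted the RNA.

The positional accuracy of retained colour is unmeasured, so verify fine offsets against fresh tissue. Keep your flower photographs in case the sections show no clean junction.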